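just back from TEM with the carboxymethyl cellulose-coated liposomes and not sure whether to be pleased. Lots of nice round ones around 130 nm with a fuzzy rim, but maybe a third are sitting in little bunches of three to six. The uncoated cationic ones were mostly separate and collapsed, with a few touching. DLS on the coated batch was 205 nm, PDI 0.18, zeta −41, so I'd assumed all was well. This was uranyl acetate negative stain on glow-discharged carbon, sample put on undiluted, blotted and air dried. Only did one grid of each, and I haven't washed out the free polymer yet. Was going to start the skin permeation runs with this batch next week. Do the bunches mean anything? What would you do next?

I'd be cautiously pleased. The bunches most likely formed on the grid, since undiluted particles dry together readily in free CMC. Some could be real clusters bridged during coating, which −41 mV doesn't exclude. The gap between 130 and 205 nm fits either, because DLS includes the hydrated coat and favors larger particles. Free CMC also raises viscosity, inflating the apparent size.

Before next week, I'd do the following:

- Wash an aliquot by diafiltration or dialysis, with a cutoff well above the CMC's molecular weight. Avoid pelleting, which can create clusters.
- Make duplicate grids at 1:10 and 1:50, rinsing briefly with water before staining, and count a few hundred particles. Drying bunches should dwindle with dilution, while real ones persist.
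- Repeat DLS after washing, and again after a few hours in your permeation vehicle at 32 °C.

If the bunches fade and size is stable, wash the rest and go ahead. If they persist, coat a fresh batch by adding more dilute liposomes to well-stirred excess CMC, moving to a shorter CMC if needed. Try one quick injection, since dripping can let early, already negative vesicles bind later, still positive ones. Nanoparticle tracking or cryo-TEM can help with an ambiguous result.

The fuzzy rims, resistance to collapse and charge reversal together are good evidence of coating. Do remove the free CMC before the skin runs, since it could affect permeation itself.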